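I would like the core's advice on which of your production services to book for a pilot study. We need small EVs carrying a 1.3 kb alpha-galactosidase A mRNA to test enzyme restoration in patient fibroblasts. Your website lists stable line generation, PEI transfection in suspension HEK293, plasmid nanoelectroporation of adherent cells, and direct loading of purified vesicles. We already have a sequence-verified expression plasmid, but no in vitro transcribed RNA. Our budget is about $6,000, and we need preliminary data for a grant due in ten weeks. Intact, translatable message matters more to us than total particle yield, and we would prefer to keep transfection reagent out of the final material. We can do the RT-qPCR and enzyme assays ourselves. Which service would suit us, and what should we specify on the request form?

Book plasmid nanoelectroporation of adherent cells. It uses the plasmid you already have, needs no transfection reagent, and lets the cells make capped, polyadenylated message and release it in vesicles. A 1.3 kb transcript is a reasonable size for this approach. Confirm the quote and slot before committing, aiming for delivery by week five and reserving about a third of your budget for a repeat.

On the form, request a small test run followed by three independent preps if funds allow, plus a matched control made with an irrelevant transcript. Include the plasmid map, showing a mammalian promoter and polyadenylation signal, and ask how much endotoxin-free DNA to supply at about 1 mg/mL. Specify the standard producer line, serum-free collection covering the first 16 hours after pulsing, DNase treatment, and size exclusion purification. Give your well numbers and doses so the run can be sized, and request particle counts, protein concentration, a producer cell pellet and single-use aliquots stored at -80 °C.

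Collect early because EV mRNA can peak around 8 hours and then fall while cellular expression and particle release remain high. Timing may differ in our producer line, so have the test medium collected and replaced every 4 hours, as scheduling allows. Compare copies and particles in each fraction, and end production harvests when further intervals add many particles but little message. Since yield is secondary for you, that may be as early as 8 to 12 hours.

When the test material arrives, run RT-qPCR with no-RT controls, check RNase protection with and without detergent, and amplify the whole coding region from oligo(dT)-primed cDNA, since short amplicons also count fragments. Then try three doses on the fibroblasts and measure activity at 24, 48 and 72 hours, with healthy fibroblasts as a benchmark.

Producer cells will also make alpha-galactosidase A protein, which could restore activity without any mRNA delivery. Assay the EVs themselves for enzyme, and include fibroblasts pretreated with GLA siRNA to test whether rescue depends on message. Add N-acetylgalactosamine to the enzyme assay to suppress alpha-galactosidase B background.

PEI transfection is the fallback if no timely slot is available, as it scales well but risks reagent and plasmid carryover. A stable line suits the funded project, though it would consume most of your ten weeks. Direct loading would require you to obtain RNA and is often inefficient for messages this long.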